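To catalogue the proteins in the thin sheets that support our tissues, researchers dissolve them with collagenase and trypsin for mass spectrometry. Collagenase chops collagen into pieces that routine searches overlook. Even so, collagen IV gives one of the largest signals, probably thanks to its resistant end domains.

Sequencing laboratories have a similar surprise. Alkali opens bacteria but also unzips their DNA, and a common library method needs it zipped. Some alkaline extracts nevertheless sequence well after clean-up. Nobody knows how enough usable DNA persists or re-forms.

In both, ruining much of the material leaves enough to detect.

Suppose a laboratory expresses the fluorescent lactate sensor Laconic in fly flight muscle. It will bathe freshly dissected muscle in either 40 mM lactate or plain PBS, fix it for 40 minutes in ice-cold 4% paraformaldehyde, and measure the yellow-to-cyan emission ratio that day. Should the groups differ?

Fixative is the apparent destroyer here, like collagenase or alkali, and the sensor is the candidate survivor. Fixation possibly holds it in the shape that it had in life. Predicting no difference could therefore commit the laboratory to unnecessary live imaging.

Better grounds for hope come from adult fly mushroom bodies. After PBS dissection and 30 to 45 minutes in this cold fixative, Laconic still distinguishes genotypes. Knocking down lactate dehydrogenase raises its ratio in the γ lobes, suggesting that the enzyme maintains resting lactate there.

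Because this sensor's ratio falls when lactate binds, the lactate-bathed muscle should read lower, although muscle remains unproven. If the shift clearly exceeds the scatter between flies, go on to compare resting genotypes in fixed muscle, keeping dissection delay, fixation time and mounting identical.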